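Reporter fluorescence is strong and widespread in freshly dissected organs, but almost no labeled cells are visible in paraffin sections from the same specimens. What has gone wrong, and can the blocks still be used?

Paraffin processing has most likely destroyed the fluorescence, because alcohols, xylene and hot wax denature fluorescent proteins. The protein usually remains detectable with antibodies, so your blocks are probably usable.

1. Cut fresh sections, dewax them and perform heat retrieval for about 20 minutes, comparing citrate at pH 6 with Tris-EDTA at pH 9.

2. Incubate overnight at 4°C with an antibody validated for paraffin, starting around 1:200 to 1:500. Use anti-GFP for GFP or YFP, and anti-RFP for tdTomato or mCherry. ZsGreen needs its own antibody.

3. Detect with a far-red secondary or HRP and DAB to get around autofluorescence. Include reporter-negative tissue and, ideally, a known positive paraffin section.

If the positive control works but your sections don't, suspect overfixation and try longer retrieval or tyramide amplification. If both fail, change the antibody. In situ hybridization for the reporter transcript is a further fallback. For multicolor reporters, anti-GFP cannot distinguish GFP, YFP and CFP.

To retain native fluorescence next time, fix in 4% methanol-free paraformaldehyde at 4°C for a few hours to overnight, depending on size, then cryoprotect in 30% sucrose and cut frozen sections.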